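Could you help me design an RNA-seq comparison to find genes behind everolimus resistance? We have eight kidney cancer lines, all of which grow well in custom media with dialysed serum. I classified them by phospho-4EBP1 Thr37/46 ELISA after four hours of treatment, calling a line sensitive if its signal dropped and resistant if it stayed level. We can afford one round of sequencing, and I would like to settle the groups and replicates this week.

Check the groups before paying for sequencing. An antibody that binds either or both sites still detects 4EBP1 after it loses one of two phosphates. Some of your resistant lines could therefore be responders, which would undermine the gene list.

1. SILAC-label each line, giving vehicle to light cells and everolimus to heavy cells. Combine equal amounts of protein.
2. Digest with a protease that spares the epitope and keeps the sites together.
3. Enrich that peptide using the ELISA's phospho-antibody on beads. Separately capture an unmodified 4EBP1 peptide.
4. By mass spectrometry, obtain heavy/light ratios for the single and double forms, which lie 79.97 Da apart. Divide each by the unmodified peptide's ratio.
5. Repeat captures to estimate noise, and confirm that swapping labels inverts the raw ratios.
6. Treat a reproducible loss of the double form as a response at these sites, even when the single form climbs.

Direct evidence for this masking is limited, so your original groups may survive. Compare the new calls with growth inhibition, then sequence at least three independent cultures per line, treating lines as the units of comparison.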